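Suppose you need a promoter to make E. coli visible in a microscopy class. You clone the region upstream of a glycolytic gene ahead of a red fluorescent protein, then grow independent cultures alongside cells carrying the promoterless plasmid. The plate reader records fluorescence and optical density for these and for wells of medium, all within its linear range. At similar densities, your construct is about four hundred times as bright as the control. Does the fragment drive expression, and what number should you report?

Before we subtract anything, let us ask whether our choice of zero could change the answer. A promoterless plasmid tells you the background of a plasmid with no insert. Put DNA into it and that background may move, perhaps because less transcription reads through from upstream, or because the message is translated differently. When a construct reads within a few-fold of the control, such a shift can conceal a weak promoter completely. There you would need the same fragment with its −10 elements disabled by point mutations.

Now look at our signal. It is four hundred times the control. If the true background were nothing at all, or double what we measured, our estimate would move by about a quarter of one percent. The ordinary control will do, so we carry on.

First, confirm that the two sets of cultures shared a host, medium, growth phase and instrument settings. Second, subtract the medium blank from each fluorescence reading and each optical density. Third, divide corrected fluorescence by corrected density. If you read a culture in several wells, average them so that the culture counts once.

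Fourth, take the mean for the construct and subtract the mean for the promoterless plasmid. Fifth, work out the uncertainty. Each group's standard error is its standard deviation divided by the square root of its number of cultures. Square those two standard errors, add them, and take the square root to get the standard error of the difference.

Finally, report that difference in fluorescence per unit of optical density, along with the growth conditions. You can say that this fragment drives strong expression in your plasmid, and you can start preparing the slides without building another construct.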